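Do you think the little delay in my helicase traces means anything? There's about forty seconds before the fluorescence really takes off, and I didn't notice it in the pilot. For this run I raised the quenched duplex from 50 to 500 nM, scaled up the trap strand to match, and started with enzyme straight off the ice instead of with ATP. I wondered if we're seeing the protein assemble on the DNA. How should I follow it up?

It could be assembly, but I'd first suspect the change in how you started the reaction. In the pilot, the helicase presumably had time to warm up and bind DNA before ATP arrived. Now both happen during the trace. The tenfold higher trap could also be capturing enzyme before it reaches the duplex.

Run 50 and 500 nM duplex with three starts: cold enzyme, enzyme warmed for five minutes, and ATP after five minutes of preincubating enzyme with duplex. Keep addition volumes and mixing identical. If warming removes the lag, it was temperature. If only DNA preincubation removes it, slow loading or assembly becomes plausible. If it appears only at 500 nM, vary the trap alone and try adding it with the ATP. Failing that, check the readout, since a quenched DNA probe can be slow to brighten at several hundred nanomolar, though yours may not be. Run stopped early time points on a native gel, and if unwinding shows no delay there, work at lower duplex concentrations.

Should a lag survive warming and these checks, vary enzyme over about an eightfold range at fixed DNA. A lag that shortens with more protein supports binding or oligomerisation, while a constant one suggests a conformational change or the unwinding steps themselves. Measure it by extrapolating the linear phase back to baseline, since judging by eye depends on signal size.

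Before any of that, overlay the pilot and check the time between addition and first read. Forty seconds is easily lost while loading a plate. If you only need unwinding rates, go back to the ATP start.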